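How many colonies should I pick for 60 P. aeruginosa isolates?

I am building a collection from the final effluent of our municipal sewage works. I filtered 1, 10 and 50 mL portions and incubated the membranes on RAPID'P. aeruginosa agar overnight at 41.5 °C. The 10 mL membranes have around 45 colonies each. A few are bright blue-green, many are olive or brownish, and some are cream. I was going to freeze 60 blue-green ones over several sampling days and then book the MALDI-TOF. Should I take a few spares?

Best answer: Pick about 90, include the brownish ones, and restreak them on the same agar before freezing anything.

Although the manufacturer describes blue to blue-green colonies, most P. aeruginosa from effluent have a brown tinge. Those that are only blue or green are mostly other organisms, so your 60 picks might give you just a dozen useful isolates.

Also, a colony that grows on a membrane cannot necessarily grow on the agar underneath. Expect roughly a quarter of presumptive colonies to fail on direct contact. Almost all true P. aeruginosa regrow, which makes this a cheap way to discard false positives.

1. Incubate membranes at 41.5 °C for 21 ± 3 hours and use those with 10–80 colonies.
2. Pick blue, green and brown colonies, including mixed shades. Allow 1.5 picks per isolate needed.
3. Streak each directly on RAPID'P. aeruginosa agar, up to eight per plate. Twelve plates will hold your 90 picks.
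4. Incubate as before and keep the streaks that regrow in any of those colours.
5. Identify these by MALDI-TOF, since around one in ten may still be something else.
6. Adjust your picking after the first batch. The starting assumption is that two thirds of the original picks are P. aeruginosa.

These proportions rest on limited evidence, so check them at your works. Take every colony from several membranes, including the cream ones, and streak each on both the selective agar and a non-selective agar, so that you can identify the failures too. Count true and false positives (TP, FP) and negatives (TN, FN). Before and after restreaking, calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP), and the false share of presumptives as FP/(TP+FP). The false share should drop sharply with little change in sensitivity.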